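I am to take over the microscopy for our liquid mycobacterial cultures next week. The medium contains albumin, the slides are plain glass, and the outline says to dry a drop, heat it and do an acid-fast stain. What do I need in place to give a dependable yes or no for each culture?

Each reading comes from whatever survives staining and rinsing, and heat alone keeps too little of a broth smear. I would be calling positive cultures negative. UV-C makes the albumin a durable film, which likely keeps the bacilli attached.

I can start from exposures that fix the medium: 10 minutes at about 3.5 mW/cm² in a crosslinker, or 4 hours upward under our cabinet's germicidal tube, depending on output. I will heat each slide, irradiate it with the bare smear facing the lamp, and only then stain.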